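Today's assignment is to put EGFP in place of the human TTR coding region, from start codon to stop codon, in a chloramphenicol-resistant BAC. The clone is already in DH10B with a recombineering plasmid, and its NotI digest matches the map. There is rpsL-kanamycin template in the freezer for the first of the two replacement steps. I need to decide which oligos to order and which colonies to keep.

My instinct is to draw everything left to right, since the cassette drives itself and will be discarded anyway. But the bacteria have to maintain it meanwhile, and TTR is where the same-direction intermediate is known to fail. The inverted one works, so I will invert it. Transcription into neighboring DNA might explain this, though nobody knows. Elsewhere I would build both, because one locus makes no general rule.

Counting the cassette from its promoter end, my forward oligo needs 50 sense bases from just before the start codon, then the last 24 cassette bases reverse-complemented. My reverse oligo needs the 50 bases beyond the stop codon reverse-complemented, then cassette bases 1 to 24.

Junction PCR should place the kanamycin end upstream. Positives with correct pulsed-field digests go into fresh DH10B on chloramphenicol and kanamycin. I will keep those that remain intact and streptomycin-sensitive after regrowth, restore recombineering, and select the exchange on streptomycin. EGFP itself must face the same way as TTR. Then I retransform, digest and sequence.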